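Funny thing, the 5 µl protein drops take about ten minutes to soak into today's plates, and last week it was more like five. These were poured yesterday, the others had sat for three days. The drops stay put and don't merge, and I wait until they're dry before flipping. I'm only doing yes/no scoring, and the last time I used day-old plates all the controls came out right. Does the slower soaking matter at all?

No, it shouldn't matter for yes/no scoring. Day-old plates hold more water than three-day-old ones, so they absorb drops more slowly, and ten minutes is quite normal. Your drops stay put, you let them dry before flipping, and your controls have already worked on plates of this age, so carry on and score them as usual.

If the wait gets annoying, dry the next batch with the lids ajar in a flow hood for 15 to 20 minutes before inoculating, stopping before the surface wrinkles.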